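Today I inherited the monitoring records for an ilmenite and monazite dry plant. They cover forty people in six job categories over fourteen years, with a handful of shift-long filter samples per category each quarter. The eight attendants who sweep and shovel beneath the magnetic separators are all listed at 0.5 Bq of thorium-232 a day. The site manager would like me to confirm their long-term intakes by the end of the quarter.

These numbers arise when a pump on one person collects some of the dust, and that result is assigned to everyone at an assumed breathing rate. Coarse grains get missed, colleagues can differ twofold, and shovellers breathe hard. My attendants could be inhaling several times their listed amount, and recalculating the records won't reveal it.

I need measurements from their bodies. Years at 0.5 Bq/day should give about 0.1 mBq/day in urine, well within reach of ICP-MS, and a marginally detectable 10 Bq in the lungs. I'll request repeated 24-hour collections, unexposed controls for dietary background, and lung counts if available. Each net result, divided by the ICRP Type S prediction for 1 Bq/day over that attendant's service, gives an intake to set beside the same years' records. I'll vary dissolution rate and particle size too.

Meanwhile, I'll verify the sampler against our dust, sample attendants individually, and use 1.7 m³/h for shovelling. Whether such fixes suffice is untested, so any lasting gap means investigating and reassessing that person.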